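A microbiologist would naturally assume that a bacterium growing without its transferrin receptor doesn't need that receptor to take iron from transferrin. Yet on plates with little iron chelator, another transporter probably collects iron that the protein releases. More chelator stops the mutant while normal cells keep growing. In general, success by a side route can conceal a failed main route.

We ask pull-down users to consider this when booking.

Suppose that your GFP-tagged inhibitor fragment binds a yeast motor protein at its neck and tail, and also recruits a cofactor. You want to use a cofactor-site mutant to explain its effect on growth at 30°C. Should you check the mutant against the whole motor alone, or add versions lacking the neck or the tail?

Choose the larger set. Recovering the whole motor resembles growth on the plate, since either contact might supply it. You could overlook damage to the other and wrongly attribute restored growth to the cofactor. Unlike the plate's side route, each contact here can be deleted directly, so there's no need to hunt for harsher conditions.

Your mutant may be clean, but the precedent is real. The Alix fragment Bro1-V I212D binds whole Gag yet fails to bind Gag lacking p6, so its lost inhibition can't be assigned solely to its cofactor, CHMP4. Send us six samples, pairing wild type and mutant with each of the three targets, plus inputs. Use the fragment from your growth assay, and credit the cofactor only if both motor contacts survive separately.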